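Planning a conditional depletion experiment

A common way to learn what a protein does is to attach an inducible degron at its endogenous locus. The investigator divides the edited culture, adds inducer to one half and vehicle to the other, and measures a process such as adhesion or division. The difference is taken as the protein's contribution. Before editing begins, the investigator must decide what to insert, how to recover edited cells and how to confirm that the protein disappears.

Choose the insert first, and default to a linker, a minimal degron and a short epitope such as HA. Reserve fluorescent proteins for targets that must be imaged live. A fluorescent fusion can be partly defective, making the vehicle control resemble a knockdown. In assays demanding high activity, induction may then have no further effect, although degradation succeeds and other phenotypes respond.

Recover cells through a separate drug marker or transient fluorescent Cas9, then clone and genotype them. Establish depletion with an epitope immunoblot time course.

Test parent and tagged cells, with and without inducer, in the intended assay across at least three biological replicates. For untreated parent P, tagged vehicle V and tagged induced I, the tagging cost is 1 − V/P and the depletion effect is 1 − I/V. The cost should approach zero, and the parent should not respond. A low V with a similar I calls for a smaller or relocated tag, or another perturbation.

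Evidence implicating size is limited. Small tags also need validation, and fluorescent lines that pass can be kept.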